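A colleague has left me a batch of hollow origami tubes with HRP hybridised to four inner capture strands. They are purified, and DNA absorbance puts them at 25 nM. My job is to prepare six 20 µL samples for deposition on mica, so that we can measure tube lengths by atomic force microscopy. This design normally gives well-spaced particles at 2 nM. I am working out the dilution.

The usual approach is to dilute by DNA concentration, and its weakness is that this says nothing about peroxidase activity. That matters when loaded origami must match a free enzyme's signal. At pH 5, tubes can give around fivefold less activity per mole with oPD and lose more with TMB, while highly loaded closed cages can give about tenfold greater turnover with ABTS at pH 7.5. With such mixed, unexplained outcomes, I would check the rate against free conjugate under our conditions before planning any colour assay.

But these samples are for measuring lengths. I need a certain number of particles on the mica, and DNA absorbance counts the particles I want. An empty tube or one with sluggish HRP still appears in the image, so the normal calculation stands.

Six samples take 120 µL, and I will make 150 µL. The stock volume is 2 × 150 / 25 = 12 µL, which goes into 138 µL of our magnesium-containing deposition buffer. Then I will deposit and image as usual.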